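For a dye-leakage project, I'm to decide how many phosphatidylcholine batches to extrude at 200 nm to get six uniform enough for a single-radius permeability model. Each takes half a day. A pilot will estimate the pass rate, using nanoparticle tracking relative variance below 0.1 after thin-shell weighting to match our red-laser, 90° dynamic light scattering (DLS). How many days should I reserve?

My schedule hangs on a width measured after the sizes have been given unequal votes. When outlying sizes get the fewest, a mixed population passes for a uniform one.

The shell weight probably mutes both tails of these vesicles. Converted variance typically sits about 40% beneath the DLS polydispersity index, with no gain in agreement between means. I would overestimate the pass rate, book too little time, and perhaps mistake size variation for complex leakage kinetics.

The pilot must use the unconverted number distribution, fitted by iterative maximum likelihood. I'll check its mean against the cumulant diameter and its relative variance against the index, counting a pass only when both widths support uniformity. Six divided by that pass fraction estimates the batches needed, and I'll reserve half a day for each, plus a margin.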